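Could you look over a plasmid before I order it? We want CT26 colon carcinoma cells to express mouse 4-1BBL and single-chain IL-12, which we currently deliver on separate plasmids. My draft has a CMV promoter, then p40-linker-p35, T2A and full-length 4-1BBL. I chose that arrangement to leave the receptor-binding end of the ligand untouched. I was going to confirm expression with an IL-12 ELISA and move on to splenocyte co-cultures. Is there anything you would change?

Yes, I would swap the two genes. 4-1BBL is a type II membrane protein, and behind IL-12 and T2A it can lose nearly all its surface display. IL-12 secretion can stay normal, so your ELISA would approve the plasmid anyway. For this pair, that loss far outweighs the benefit of an untouched C-terminus.

1. Start the reading frame with full-length 4-1BBL, immediately after the Kozak sequence. Leave the signal anchor in, do not add a signal peptide, and delete the stop codon.
2. Add T2A in frame. Roughly twenty residues will remain on the outer end of the ligand, which is a price worth paying.
3. Finish with single-chain IL-12 and a stop codon. Retain the p40 signal peptide and leave out the one from p35.
4. Transfect this alongside your existing plasmid pair, using the same total mass of DNA. The order effect has not been established across cell lines or 2A peptides, and its cause is unknown, so include your original draft if you want to confirm it in CT26.
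5. After about 48 hours, measure 4-1BBL by flow cytometry and IL-12 by supernatant ELISA. Do not permeabilize the cells, because you need to know what is on the outside. Drop any design that fails to supply either protein.
6. Go on to the splenocyte co-culture and measure IFNγ. If the response is poor, use an immunoblot to look for uncleaved fusion protein.

Be prepared for severalfold less IFNγ than you get with separate plasmids, even with good staining. The remnant may be partly responsible. That alone is no reason to abandon a well-expressed construct, since it may still be useful in mice, although equal efficacy is unproven. I would not count on a furin site to rescue your draft, as that remains untested.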